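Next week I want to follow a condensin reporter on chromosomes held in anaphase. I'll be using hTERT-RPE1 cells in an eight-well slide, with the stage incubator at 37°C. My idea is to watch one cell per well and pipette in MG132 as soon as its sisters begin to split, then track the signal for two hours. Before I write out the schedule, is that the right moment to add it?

I would worry if these were fly S2 cells at 25°C, which exit mitosis despite 20 µM MG132 at onset, probably because inhibition lags. There I'd first try dosing metaphase cells well ahead. Mine are RPE1 cells at 37°C, though, and that dose at onset holds them in anaphase for hours. I just mustn't hesitate, as adding it 1–2 minutes afterwards leaves anaphase its normal length. I'll keep warm drug ready in the pipette, include a vehicle well, and dose to 20 µM at onset as planned.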